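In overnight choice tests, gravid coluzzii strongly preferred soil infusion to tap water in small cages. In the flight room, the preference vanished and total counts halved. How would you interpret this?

My best reading is that the infusion acts at close range or on contact, encouraging females to lay once they arrive without drawing them from a distance. In a small cage they can easily sample both dishes, whereas in a room they may use the first water they find. The halved total fits with some never finding a dish, although it also means the room assay may not be working well enough to rule out attraction.

I'd account for the missing eggs first, by recapturing and dissecting females in the morning and wiping the floor with damp white tissue. Retained eggs suggest trouble finding dishes or unsuitable conditions, so use wider, dark dishes and match the cages at about 27 °C and 70 to 80% humidity, with a gradual dusk. Empty females and stray eggs mean that shiny or wet surfaces are competing and need covering. With a shiny floor, you could also light both dishes dimly and equally all night to make them easier to find. That is a gambiae remedy, and light could affect choice, so first check with water alone that it improves your counts without favouring a side. Dead or missing females could also explain the drop.

Two other explanations deserve a check. Ventilation may disperse or mix the odour, which a smoke test well before the trial will show. The cage preference may also be less solid than it looks, since one female can lay 50 to 100 eggs and a few can swing the result. Check that it holds across cages or with females tested singly.

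Next, run cages and room on the same nights with one cohort and one infusion batch. Start with about 50 gravid females in the room and dishes 1.5 to 2 m apart, swapping sides over 8 to 12 nights, and add water-only nights to reveal position bias. Treat each night as the replicate and allow for overdispersion.

To test attraction directly, count first arrivals with sticky screens or electrocuting nets over the dishes. Equal catches, alongside a cage preference that disappears when mesh prevents contact with the infusion beneath a clean laying surface, would support a contact stimulant. Higher catches over the infusion would show attraction that your egg counts missed.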